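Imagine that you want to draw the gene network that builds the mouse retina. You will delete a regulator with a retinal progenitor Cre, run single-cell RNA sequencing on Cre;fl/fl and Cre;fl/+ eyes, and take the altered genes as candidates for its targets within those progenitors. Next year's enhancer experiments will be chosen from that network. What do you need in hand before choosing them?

You need the littermates that usually get discarded, the fl/fl embryos without Cre. Stain their early retinas for the regulator and examine their eyes beside the other genotypes. Your sequencing comparison alone would blame retinal deletion for anything the engineered allele does throughout the embryo. We know of one Lhx5 allele that damages the forebrain much as a null does, without Cre and with transcript still present, so RNA reads won't clear yours.

If those littermates have normal protein and eyes, choose your enhancers. If they match the mutants, stop calling the network progenitor-specific.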